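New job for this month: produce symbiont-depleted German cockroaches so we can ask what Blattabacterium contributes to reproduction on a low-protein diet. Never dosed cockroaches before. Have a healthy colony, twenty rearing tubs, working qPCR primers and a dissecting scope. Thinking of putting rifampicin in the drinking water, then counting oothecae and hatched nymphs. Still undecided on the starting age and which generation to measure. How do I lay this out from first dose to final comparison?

Start dosing newly emerged adults and measure reproduction in their untreated offspring. Rifampicin mainly disrupts transmission to the eggs, so treated parents can retain plenty of Blattabacterium while their young are heavily depleted. Allow five to six months.

Set up four treated and four control tubs, each with about 20 females and 10 males, at 27°C with shelter and dog chow. Give rifampicin at 0.2 mg/ml as the only water source, in foil-wrapped tubes replaced every two or three days because it degrades. Continue through the first ootheca, which should hatch in four to five weeks, isolating females shortly beforehand.

Test a few nymphs per brood by qPCR, normalising to a single-copy host gene, and set a cutoff in advance, such as a hundredfold reduction. Keep dosing the mothers so that second broods are available if depletion is weak. If hatch collapses, try 0.1 mg/ml. Dosing offspring is a last resort because it confounds depletion with toxicity.

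Rear the nymphs on chow and plain water, keeping parental tubs separate. Give both groups fresh colony faeces to restore gut bacteria, which rifampicin also disturbs. Depleted nymphs grow slowly and survive poorly, so rear twice what you need and keep later control broods for age matching.

Separate the sexes in the last instar. At adult emergence, split each replicate's females between diets of roughly 5% and 25% protein, matched for energy. That gives sixteen tubs, ideally with ten females each. Mate them to untreated colony males to exclude male fertility effects, and measure pronotum width, since smaller females may produce less. Start the diets in nymphs only if development is also your question, as losses will be heavier.

Record survival, time to first ootheca, abortions and hatched nymphs over two cycles, moving carrying females into labelled cups and counting failures as zeros. Finish with fat body qPCR. Test the interaction between depletion and diet, with parental and experimental tub as random effects. A proportionally larger penalty on low protein is the result that supports a nutritional contribution.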